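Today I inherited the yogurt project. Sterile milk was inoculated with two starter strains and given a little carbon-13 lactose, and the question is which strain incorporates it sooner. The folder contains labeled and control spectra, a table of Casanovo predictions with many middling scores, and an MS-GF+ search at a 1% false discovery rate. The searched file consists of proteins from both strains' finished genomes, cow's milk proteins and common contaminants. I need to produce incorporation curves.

A rushed decision to retain only peptides with Casanovo scores above 0.99 would thin my curves for nothing. That cutoff matters when predictions become the search candidates, because incorrect variants of identical mass can then win spectra away from true peptides. What competed here? Only sequences from finished genomes and known background proteins did. The prediction table never entered the search, so its weak entries displaced nothing. I will accept the existing identifications, quantify incorporation in MetaProSIP, and draw each strain's curve from the peptides unique to it.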